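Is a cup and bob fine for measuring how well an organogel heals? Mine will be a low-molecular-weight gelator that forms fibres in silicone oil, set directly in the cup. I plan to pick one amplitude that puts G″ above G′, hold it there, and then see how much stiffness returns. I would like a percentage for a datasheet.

The geometry is fine, but one amplitude can flatter the gel. Such materials can liquefy at 100% strain and mend nearly perfectly, while only about a tenth of the measured G′ returns after long shearing at 700%.

Try both amplitudes on fresh fillings, with matching durations and the same linear probe strain. Divide each recovered G′ by its unsheared value and multiply by 100. If a large loss recurs with roughened surfaces and an intact sample edge, you can ascribe it to the gel. Put both percentages on the datasheet, with their conditions.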